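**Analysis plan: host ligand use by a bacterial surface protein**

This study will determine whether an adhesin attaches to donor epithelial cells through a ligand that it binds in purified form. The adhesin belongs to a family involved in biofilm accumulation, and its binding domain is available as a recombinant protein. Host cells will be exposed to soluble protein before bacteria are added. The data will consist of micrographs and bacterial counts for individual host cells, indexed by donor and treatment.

**Primary comparison.** Ligand use will be judged from inhibition by a different adhesin that shares the ligand. Inhibition by the study adhesin's own domain will be secondary. Given its family, that domain may self-associate and create bacterial docking sites as it covers host ones, concealing the ligand's contribution. Omitting zinc will not be treated as a safeguard.

**Allocation.** Samples from at least three donors will each be divided among buffer, the alternative blocker, the adhesin's own domain and a related nonbinding domain. The test strain will lack redundant adhesins, and an adhesin-negative strain will define background.

**Procedure.** All proteins will initially be used at 6 µM for 40 minutes at room temperature. Cells will be washed, incubated with bacteria for one hour at 37 °C, and rinsed.

**Outcomes.** A blinded observer will score at least ten cells per condition for every donor. Relative adherence will be computed within donors as 100 × treated mean / buffer mean. Each value will be reported beside the clumped fraction, defined as bacteria in clumps divided by all bacteria counted.

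**Decision rules.**

- Reduced adherence with the alternative blocker, but not the nonbinding domain, will support shared ligands.
- Unchanged adherence with new clumps will be reported as possible bridging and will not count against the ligand.
- Unchanged adherence without clumps will trigger verification of the protein's activity and a concentration series.
- Reduced adherence with the adhesin's own domain, without clumps, will be read as ordinary blocking.

**Limitations.** Bridging is a hypothesis resting on sparse evidence. If it is suspected, we will test whether the immobilised domain retains adhesin-positive but not adhesin-negative bacteria. A blocker with several ligands will implicate only that group. Any extension to diseased tissue will be piloted separately, because the exposed ligands may differ.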